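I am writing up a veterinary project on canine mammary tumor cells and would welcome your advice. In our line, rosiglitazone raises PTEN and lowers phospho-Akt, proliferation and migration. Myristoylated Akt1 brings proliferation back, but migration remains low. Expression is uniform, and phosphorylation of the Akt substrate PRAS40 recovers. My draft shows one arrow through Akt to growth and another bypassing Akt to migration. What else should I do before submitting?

Replace the bypass arrow with a question mark for now. PTEN restrains every Akt isoform, and you have put back just one. Migration may belong to Akt2 or Akt3, and PRAS40 cannot tell you, because they share it.

Find out which isoforms your line expresses and loses activity in. Provided there are several, give priority to knocking them down one at a time. Validate each reagent against all the canine isoforms, then measure growth and migration in parallel. You are looking for growth to depend on Akt1 and migration on a sibling. Use combinations if the singles are silent.

Alongside this, test two different pan-Akt inhibitors without rosiglitazone. Also knock down PPARγ and PTEN individually with the drug present. Recovery of migration would place it below them, although PTEN affects more than Akt.

If all three approaches agree, write that rosiglitazone probably slows migration through the other isoform, and try rescuing with its active form. Reinstate the bypass if migration survives confirmed Akt blockade or stays low with every relevant isoform restored.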